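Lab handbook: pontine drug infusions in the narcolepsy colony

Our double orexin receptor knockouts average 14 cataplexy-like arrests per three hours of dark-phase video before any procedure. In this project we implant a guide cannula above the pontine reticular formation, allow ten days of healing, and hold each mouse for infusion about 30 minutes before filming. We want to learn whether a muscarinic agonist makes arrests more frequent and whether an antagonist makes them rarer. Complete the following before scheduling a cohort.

1. Plan on 0.7 arrests per vehicle session, which is 5% of our unoperated count. Cannulation plus a recent infusion can almost eliminate arrests, so merely halving the baseline could leave you tenfold too high. Expect about half or more of control sessions to be empty. Also check the design at 2% and 10%.

2. Film pilot mice before surgery, after healing without infusion, and after vehicle. This separates the implant's contribution from the infusion's. Substitute your measured rate, because the 5% assumption has narrow support and the cause, possibly stress, is unsettled.

3. Decide which direction you can test. A large agonist effect can show against a nearly empty control, but suppression hardly can. Postpone the antagonist until you have raised the vehicle rate. Longer healing, habituation, remote infusion and palatable food are untested options to pilot. Do not count on a running wheel to preserve arrests.

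4. Calculate n = 7.85 × [1/m + 1/(Rm)] / (ln R)² for 80% power at two-sided 5%. Here m is the vehicle count per mouse summed over sessions, and R is the drug-to-vehicle ratio. At m = 0.7, a doubling needs about 35 mice and a halving about 70. Confirm by negative binomial simulation from the pilot, since session variability increases the requirement.

5. Give every implanted mouse every treatment in random order, four or five days apart, so that drug and control share the same procedural effects.

6. Analyze counts and durations separately, because one can change without the other. A mean duration from N arrests has a relative standard error near 1/√N, so a few control episodes cannot establish unchanged duration.

7. Score wheel running and inactivity to detect general behavioral changes. Report the preoperative rate too, since an increase that stays below it may partly reflect reversal of the procedure's suppression.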